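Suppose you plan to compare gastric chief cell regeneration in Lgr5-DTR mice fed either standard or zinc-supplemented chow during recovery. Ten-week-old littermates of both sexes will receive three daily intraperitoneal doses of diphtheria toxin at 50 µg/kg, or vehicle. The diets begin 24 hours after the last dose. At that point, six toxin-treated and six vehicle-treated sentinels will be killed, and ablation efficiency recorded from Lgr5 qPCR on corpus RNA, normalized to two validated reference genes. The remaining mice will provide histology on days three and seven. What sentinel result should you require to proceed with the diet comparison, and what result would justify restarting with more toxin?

Your sentinels need to show that most target cells were gone when the diets began. Lgr5 marks only a subset of chief cells, so even complete ablation will leave some chief cells standing, and Lgr5 is a more direct readout than a general chief cell marker. Zinc cannot affect this measurement because the diets have not started, and two validated reference genes make a normalization artefact unlikely. The receptor knock-in disrupts one Lgr5 allele, but that applies equally to your vehicle mice.

The harder problem is that transcript abundance reflects both cell number and expression per cell. By the time you sample, injury has been under way for three days, and regenerating glands may be switching Lgr5 on, though labs report mixed results on this. Repeated dosing should kill cells that do so early, since they also express the receptor, but cells that do so after the last dose can escape. A little antrum in the dissection could also distort the comparison. A large, consistent fall is therefore good evidence of ablation, whereas a small fall could mean either poor killing or good killing followed by rebound.

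That ambiguity matters because three doses of 50 µg/kg are already substantial for cells bearing the receptor. If killing failed, degraded toxin, misplaced injections or incorrect genotypes are more likely than an inadequate dose. Escalating would also risk more injury to other Lgr5-expressing tissues, which could alter food intake and hence zinc exposure. Fixing a strip of corpus from each sentinel lets you resolve a weak qPCR result by looking for cell death and loss at the gland bases, without extra mice.

I would proceed if Lgr5 falls by roughly 80% or more, with clear depletion in both sexes, although that cutoff is a judgement. With a smaller fall, examine the strips and still proceed if they show clear basal cell loss. No qPCR result alone justifies more toxin. Persistent Lgr5 with intact gland bases would justify restarting, first with fresh toxin at the same dose, and escalating only if that also fails in confirmed carriers.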